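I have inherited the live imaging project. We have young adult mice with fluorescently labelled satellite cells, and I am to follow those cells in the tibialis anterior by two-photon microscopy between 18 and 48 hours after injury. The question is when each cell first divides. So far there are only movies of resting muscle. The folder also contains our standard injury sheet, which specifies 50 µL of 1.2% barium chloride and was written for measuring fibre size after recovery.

Filming avoids digestion losses, but I can only film what survives the injection. Fifty microlitres would kill most of my cells and postpone division in the rest, shifting the very time I am measuring. That effect fades later, so the fibre work would never have revealed it. I will use 10 µL of the 1.2% solution and still expect to lose about half. Since the best volume is unsettled, I will compare cell density at 18 hours with uninjured muscle. I must also choose fields with damaged fibres, because small injections can miss patches.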